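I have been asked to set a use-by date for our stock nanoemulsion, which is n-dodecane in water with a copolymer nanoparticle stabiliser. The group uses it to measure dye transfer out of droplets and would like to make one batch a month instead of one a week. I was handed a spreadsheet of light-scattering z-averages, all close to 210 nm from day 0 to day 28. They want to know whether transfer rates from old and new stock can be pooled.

Transfer rates can depend on droplet size and interfacial area, so pooling assumes that the size distribution holds steady. The spreadsheet cannot tell me that. Dodecane is soluble enough to undergo Ostwald ripening, and the z-average can sit still while a coarse fraction develops. If I approve a month on this basis, we might mistake stock age for an effect of the dye.

I will first dig out the polydispersities for days 0 and 28. A clear increase would already argue against pooling.

To set the date, I need analytical centrifugation, because it separates the sizes that light scattering lumps together. I will prepare replicate stocks, store them as usual and sample them immediately and every seven days. My starting settings will be 1% v/v droplets in 2 mm cells, with speeds rising in steps from 500 to 4000 rpm.

Each creaming velocity v gives a diameter through d = √[18ηv/(Δρa)], with η the viscosity of the aqueous phase, Δρ the density difference and a the centrifugal acceleration. Taking the droplet density as 0.75 g/cm³ leaves out the heavier shell, which I can tolerate when comparing ages.

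Then comes the part that decides the date. I will plot the volume-weighted cumulative curves together and tabulate the mean, the standard deviation and any tail or second population. Width may move first. The use-by date will be the last sampling day before any of these departs from fresh stock by more than replicate scatter.

I will also search for big droplets by optical microscopy and keep a squalane version alongside, which should barely change if ripening is responsible. The date will apply only to this recipe and temperature, since extra nanoparticles or warmth can accelerate coarsening.

Hidden growth is documented in only a few similar emulsions, so ours may yet last the month. For now, I will ask the group to keep making weekly batches and to record stock age beside every rate.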